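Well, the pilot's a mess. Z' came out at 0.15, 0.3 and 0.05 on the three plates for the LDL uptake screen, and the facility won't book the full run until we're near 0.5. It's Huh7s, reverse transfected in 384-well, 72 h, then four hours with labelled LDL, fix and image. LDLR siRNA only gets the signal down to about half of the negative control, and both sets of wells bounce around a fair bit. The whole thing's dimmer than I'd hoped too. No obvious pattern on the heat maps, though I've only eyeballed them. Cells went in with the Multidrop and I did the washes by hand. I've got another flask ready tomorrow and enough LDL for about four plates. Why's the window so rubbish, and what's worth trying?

My best bet is that LDLR is suppressed in your negative controls, assuming the cells stay in full serum. Serum lipoproteins turn the receptor down and compete with the label, giving both a dim signal and little to knock down. Switch to 5% lipoprotein-deficient serum for the last 16 to 24 hours, then label in serum-free medium with 0.5% BSA. If you have none, use the BSA medium overnight too.

Next is incomplete knockdown. Try 10 and 25 nM siRNA with 0.05 and 0.1 µL of RNAiMAX or equivalent per well, and include a cell-death siRNA to show delivery. Hand washing probably adds scatter, so use a plate washer or slow Multidrop dispensing, leaving a consistent residual volume. Old or aggregated LDL is also possible, so check its age and that it hasn't been frozen.

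Today, plot signal against nuclei count in your existing images, and check row and column medians. If signal tracks cell number, reanalyse as background-subtracted intensity per cell, which may recover some Z' for free. If the wells are packed, seed fewer, aiming for 70 to 80% confluence at fixation.

Tomorrow, I'd spend one plate comparing full serum with depletion across those four transfection conditions, with about 16 wells of each control per combination. Use spare wells for no-label blanks and, if available, a 20-fold excess of unlabelled LDL. If depletion brightens the negatives and widens the ratio, serum was the problem. If competition drops the signal well below LDLR siRNA, improve the knockdown. If both stay high, you have nonspecific background, so try fresh LDL or a two-hour pulse.

Less likely, your negative control siRNA could itself be lowering uptake through an off-target. Add a few untransfected wells and an unrelated negative control to that plate, and replace the original if it's consistently dimmer per cell than both.

Keep one plate's worth for adjustments and two to confirm on separate days. With a twofold window, a Z' of 0.5 needs CVs around 5.5%, whereas fivefold tolerates 11%, so work on the window first.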